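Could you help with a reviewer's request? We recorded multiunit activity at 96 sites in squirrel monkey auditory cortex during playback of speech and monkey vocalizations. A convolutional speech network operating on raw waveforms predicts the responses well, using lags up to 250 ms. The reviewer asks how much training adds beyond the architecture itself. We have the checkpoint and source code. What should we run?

Run the same architecture from its default initialization, and report how far the trained network exceeds it. Call the constructor without the checkpoint, make sure no learned normalization statistics carry over, and leave fixed preprocessing alone. Repeat for several seeds.

Avoid making this control by scrambling the checkpoint. Default weights usually form small, full-rank matrices that transmit most of the input, whereas scrambled trained weights can lose it and make training look more valuable than it is.

Next, fit your regression directly to the network's input, keeping the 250 ms of lags. The first untrained layers should land near that score. A large deficit calls for a search for units that are silent or stuck at their limits.

Also fit cochleagram and log-mel models, select one on validation data, and show it with your result. Because your network receives waveforms, a healthy untrained copy may legitimately trail this baseline. Tell the reviewer that some of the training benefit probably reflects learning a spectrogram-like representation.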